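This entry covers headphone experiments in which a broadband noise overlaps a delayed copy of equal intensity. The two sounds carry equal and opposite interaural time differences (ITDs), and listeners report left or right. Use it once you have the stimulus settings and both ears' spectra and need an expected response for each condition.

1. Compare the ears' levels at every frequency, because 500–750 Hz alone can indicate the wrong side.
2. Expect the lag when delay equals ITD magnitude, because all level differences then point toward it.
3. Expect the lead at longer delays of up to a few milliseconds, because alternating level differences pull little.
4. Count the overlap as favoring the lead despite neutral long-term phase. Listeners plausibly emphasize rising within-band envelopes, when ITDs lean that way.
5. Pilot delays near the reversal and ITDs other than 0.25 ms, because evidence there is thin.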